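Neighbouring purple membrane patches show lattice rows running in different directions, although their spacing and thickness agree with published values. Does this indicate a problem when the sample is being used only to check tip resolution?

No, that is normal. Each purple membrane patch is a separate two-dimensional crystal that lands on the mica at an arbitrary angle, so neighbours have no reason to line up. With the expected spacing and thickness, your sample is fine for checking the tip. The differing directions are even reassuring, because periodic noise would not change direction at a patch boundary.

For the check itself, I'd do the following:

- Choose a flat, clean, single-layer area well inside one patch. Including two patches superimposes their lattices in the Fourier transform and makes it harder to read.
- Scan about 100 nm at 512 pixels per line, using the lowest force that tracks reliably. In contact mode, aim for about 100 pN and 4 to 6 lines per second. In tapping, start with an amplitude near 1 nm.
- Look at the Fourier transform. The 6.2 nm hexagonal lattice gives six first-order spots at a spacing of about 5.4 nm. Even a fairly ordinary tip can show these, while spots extending to 2 nm or finer indicate a good one.
- Check that individual trimers are visible in the unfiltered image and that trace and retrace agree. Three distinct lobes per trimer, or a sharply defined defect, are better evidence of sharpness than rows alone.

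Some patches may look crisper than others with the same tip, because membranes can land either side up and the two faces differ in topography. Use the same face when comparing probes.

You can also put the different orientations to use. Real molecular features rotate with the lattice, whereas doubling or elongation that keeps the same direction on every patch points to the tip, provided drift has settled. If you see that, or get only rows after adjusting the force, change the probe. Once the trimers are clear, move on to your real sample, since further scanning only risks contaminating a good tip.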